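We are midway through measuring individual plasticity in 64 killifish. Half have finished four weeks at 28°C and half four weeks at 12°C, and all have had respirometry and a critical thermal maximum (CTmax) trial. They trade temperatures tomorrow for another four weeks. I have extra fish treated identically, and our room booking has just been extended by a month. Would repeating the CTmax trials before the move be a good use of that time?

The fish about to leave 28°C are the ones that need your extra month. Warm acclimation and testing can leave CTmax around a degree higher, and metabolic rate lower, even after four weeks of cold. Fish moving upward show no clear equivalent. Your warm starters would look less plastic in tolerance and more plastic in metabolism, and averaging with the others would remove only half the error.

Skip the repeats, since additional warm trials might cause lasting hardening. Keep the downward group at 12°C for six to eight weeks, while the upward group gets about four at 28°C. Nobody has established that this is long enough, so test different extras at weeks four, six and eight to see whether values level off. Leave other extras at their present temperatures to track time and retesting effects. Always do respirometry first.

Afterward, fit `trait ~ temperature * order + log(mass) + sex + (1 | fish)`, logging metabolism. Obtain an order contrast and confidence interval for each temperature. Should a gap remain only in the cold, base the mean response on the round you have already completed, and compare individuals within starting groups.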